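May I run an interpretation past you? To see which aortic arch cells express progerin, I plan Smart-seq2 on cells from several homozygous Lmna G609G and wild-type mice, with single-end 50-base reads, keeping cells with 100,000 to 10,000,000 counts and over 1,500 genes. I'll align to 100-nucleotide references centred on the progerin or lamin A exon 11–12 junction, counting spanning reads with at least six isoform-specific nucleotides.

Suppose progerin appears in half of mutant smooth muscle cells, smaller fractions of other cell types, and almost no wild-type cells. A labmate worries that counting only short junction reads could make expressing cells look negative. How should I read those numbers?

Let's work out how many chances we get to see progerin in one cell. Smart-seq2 spreads reads along a transcript of roughly 2 to 3 kb, but a 50-base read has only about 40 starting positions that cross our junction with enough sequence on each side. Only around 1 to 2% of reads from progerin transcripts will therefore identify them.

Suppose, as a rough illustration, that progerin contributes 100 reads per million. At 100,000 counts we expect about 0.15 informative reads and miss it around 86% of the time. At 500,000 we expect 0.75 and miss it nearly half the time. At five million, read sampling rarely fails, although a cell with few transcripts can still lose them during reverse transcription. So we could readily get 50% positives even if every smooth muscle cell expressed progerin.

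The genetics points the same way. These mice are homozygous, so any cell transcribing Lmna has the mutant splice site available. Cell types with less Lmna RNA or shallower libraries will look negative more often, which could create the whole ranking.

Could misalignment be creating the positives? The almost empty wild-type cells argue strongly against that, but they tell us nothing about how many true positives we miss.

Your labmate is right, and we should read these percentages as detection rates that set lower bounds on expression. Most or all mutant smooth muscle cells probably express progerin, and lower rates elsewhere may reflect less RNA per cell without fewer cells expressing it. We should plot detection against depth and total Lmna counts, compare cell types at matched coverage, and use lamin A junction detection in wild-type cells to gauge dropout. Pooling junction reads by mouse and cell type will give a better progerin to lamin A ratio, while progerin-specific staining or junction-specific in situ hybridisation can test the fraction of expressing cells.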